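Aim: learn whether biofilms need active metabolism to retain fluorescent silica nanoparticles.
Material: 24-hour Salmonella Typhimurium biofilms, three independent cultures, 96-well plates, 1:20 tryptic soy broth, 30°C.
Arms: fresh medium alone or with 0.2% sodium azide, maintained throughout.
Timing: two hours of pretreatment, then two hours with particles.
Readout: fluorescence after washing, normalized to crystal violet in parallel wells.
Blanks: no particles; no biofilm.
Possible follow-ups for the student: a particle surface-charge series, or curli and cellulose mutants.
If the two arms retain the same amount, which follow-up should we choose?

A particle added to a well can stay suspended, aggregate and settle, stick to plastic, or lodge in the biofilm. Washing removes the suspended fraction, the no-biofilm blank estimates binding to plastic, and the no-particle blank covers autofluorescence. Particles can also leave on sloughed biomass, but crystal violet in identically treated wells largely accounts for that loss.

The division between suspended and bound particles depends on the liquid, however, and the arms differ in more than metabolism. Sodium azide at 0.2% is 2 g/L, or about 31 mM of a monovalent salt. Broth diluted twentyfold supplies about 4 mM sodium chloride and has a total ionic strength of roughly 10 mM or less. Azide therefore raises ionic strength about fourfold or more. If the silica is negatively charged, as it usually is, this screens its repulsion from cells and other particles, favoring attachment. Extra passive binding could then conceal a loss of active retention, and neither blank would reveal it, since neither contains both particles and biofilm.

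Particles reaching the azide-treated biofilm may also meet cells that are still working. Azide inhibits respiration, but Salmonella can make ATP by fermentation, and the fresh medium supplies about 0.7 mM glucose. Equal retention could thus mean that both arms had enough energy. This is the more direct risk, because it requires no chance cancellation of opposing effects.

Both follow-ups would treat retention as passive, which equal fluorescence alone would not establish. The comparison should therefore include about 31 mM extra sodium chloride in the untreated arm, and ATP should be measured in parallel wells across the particle incubation. If ATP remains substantial, the comparison needs repeating with stronger energy depletion, such as azide in carbon-free medium. If ATP collapses and retention falls below the salt-matched control, the metabolic contribution becomes the next subject. If ATP collapses and retention stays equal, the student should take the curli and cellulose mutants, which test what holds the particles while leaving the particles themselves unchanged.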